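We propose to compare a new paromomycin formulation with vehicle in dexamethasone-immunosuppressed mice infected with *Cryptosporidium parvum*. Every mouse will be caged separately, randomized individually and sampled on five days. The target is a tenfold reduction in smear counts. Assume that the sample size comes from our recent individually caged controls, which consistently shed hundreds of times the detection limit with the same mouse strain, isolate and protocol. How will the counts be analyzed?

The mouse will be the experimental unit. Single housing lowers shedding in this model and undermines a trial when controls are left with little to reduce. Here, the laboratory's own singly housed controls reliably shed enough to reveal a tenfold fall, and both arms will be housed alike.

Slides will be counted blind, and each animal's five counts will be averaged. The arms will be compared by their ratio of means, with a 95% confidence interval. No adjustment for cagemates is needed. The trial will proceed in separate cages at the planned size.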